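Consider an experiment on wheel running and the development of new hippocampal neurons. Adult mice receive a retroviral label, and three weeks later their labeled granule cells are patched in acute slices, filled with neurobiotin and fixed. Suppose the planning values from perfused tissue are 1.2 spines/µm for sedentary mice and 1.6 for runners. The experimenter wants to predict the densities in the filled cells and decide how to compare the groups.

A spine is counted only if it is present after preparation and is then detected. Write measured density as M = D × S × V, where D is density in life, S is the proportional change through preparation, and V is the fraction visible.

Dividing filled by perfused density cancels D, leaving k = (S_filled/S_perfused) × (V_filled/V_perfused). This cancellation requires a baseline matched for cell age and dendritic layer, so obtain that first.

One might expect k to exceed one, since fills are bright and sliced CA1 can gain spines. However, V cannot exceed one, and unpatched CA1 neurons do not tell us S for patched immature granule cells. These can show nearly half their density missing, possibly through retraction, although the mechanism is unproven.

Start with filled density = baseline × 0.56, which predicts about 0.67 and 0.90 spines/µm here. Evidence is thin: sampling error alone allows roughly 0.4 to 0.75. Allow more if you depart from ice-cold choline cutting and neurobiotin or Lucifer yellow fills. Then estimate your own k as mean filled density divided by mean perfused density in a pilot, standardizing time since slicing, filling duration and fixation.

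To locate the loss, image unpatched labeled cells in the same slices, because k = (unpatched/perfused) × (filled/unpatched). A low first term implicates slicing or fixation, and a low second term implicates patching or filling. Check V separately with the same marker at comparable brightness, since dim labels also lower counts.

If both groups share k, their ratio remains 1.33, while their difference shrinks from 0.40 to about 0.22. Therefore, compare within one preparation, never pool preparations, verify that the ratios agree, and calculate power from the smaller difference.

Nothing here establishes k for mature neurons, other cell types, unpatched cells or injections into fixed tissue.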